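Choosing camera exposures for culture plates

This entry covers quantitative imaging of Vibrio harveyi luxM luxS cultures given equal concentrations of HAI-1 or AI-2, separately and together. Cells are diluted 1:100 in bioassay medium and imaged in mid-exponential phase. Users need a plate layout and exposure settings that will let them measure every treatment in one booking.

1. Bracket exposures over a thousandfold range. One setting may fail because HAI-1 alone gives roughly 0.1% of AI-2's light while empty receptors keep the shared relay phosphorylated.
2. Separate HAI-1 wells from bright ones, since stray light could swamp them.
3. Leave over twofold headroom for mixtures, because HAI-1 can double low-dose AI-2 output.
4. Avoid setting exposures with overnight cultures, where accumulated CAI-1 may brighten HAI-1 wells.
5. Check the range on a practice plate, because ratios differ between labs.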